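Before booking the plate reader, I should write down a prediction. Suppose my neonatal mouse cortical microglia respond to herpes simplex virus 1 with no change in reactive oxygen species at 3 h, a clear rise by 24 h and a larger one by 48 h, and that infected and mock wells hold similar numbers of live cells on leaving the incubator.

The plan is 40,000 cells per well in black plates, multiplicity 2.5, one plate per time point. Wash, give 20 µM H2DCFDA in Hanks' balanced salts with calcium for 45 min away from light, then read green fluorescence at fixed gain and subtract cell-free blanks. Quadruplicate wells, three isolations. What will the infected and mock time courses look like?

Let's follow the signal from the cells to the reader. We start with similar live numbers and then wash, so our first possible loss is the cells themselves. If infection loosens them, we could discard the very cells making the most oxidant. To cancel a doubling per cell, though, we would have to lose half the infected cells while keeping the mock ones. Living microglia grip plastic tightly, and a gentle wash with calcium-containing saline should mostly remove dead cells and debris. Some loss might trim the 48 h value, which a nuclear stain after reading would reveal, but it is unlikely to reverse the trend.

Next the dye enters, esterases remove its acetates, and oxidation turns it into fluorescent DCF. Could loading injure the cells? Exposure to 20 µM for 45 min in the dark is ordinary, and both groups receive it. Each plate is loaded only once, so damage cannot accumulate across time points. We would need rapid, substantial injury selective for one group, which is unlikely under these conditions.

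Finally, DCF can leak or be pumped out, perhaps faster from infected cells. As the plan is written, we read without another wash, so escaped product stays in the well and still contributes. The cell-free blanks, containing the same dye solution, remove background from spontaneous oxidation. What remains reflects dye oxidised during those 45 minutes, rather than everything produced since infection.

We should write down that infected and mock wells will overlap at 3 h, that infected wells will be clearly brighter at 24 h, and that the gap will be wider at 48 h. Mock wells should stay low and roughly flat, above the blanks. We compare infected with mock on each plate, expecting the order to hold even though the fluorescence ratio need not equal the fold change in oxidant production.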